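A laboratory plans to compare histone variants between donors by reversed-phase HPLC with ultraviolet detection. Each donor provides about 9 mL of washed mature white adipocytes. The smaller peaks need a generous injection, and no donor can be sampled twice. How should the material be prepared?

Peak area depends on histone recovered. Isolating nuclei trades recovery for removal of cytoplasm, but these cells are nearly all oil, and acid precipitates most nonbasic proteins anyway. That trade buys little and can cost half the yield or more.

Therefore, homogenize whole cells in 0.33 M sulfuric acid. Spin at 250 × g for 10 minutes, discard only the oil, and rotate everything else for two hours at 4°C. Clarify at 100,000 × g for an hour and precipitate the supernatant with 25% trichloroacetic acid. Evidence is limited, so immunoblot equal cell equivalents of cells and extract.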